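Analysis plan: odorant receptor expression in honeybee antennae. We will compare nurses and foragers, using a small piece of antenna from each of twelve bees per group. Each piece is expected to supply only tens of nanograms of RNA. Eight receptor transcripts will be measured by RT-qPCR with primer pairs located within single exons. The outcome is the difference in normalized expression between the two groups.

Because genomic DNA would inflate these measurements, extraction will use RNeasy Plus Micro. Its gDNA Eliminator column removes nearly all DNA from small samples, whereas RNAqueous Micro's DNase can leave residue that outlasts redigestion. This preference derives from limited zebrafish evidence and will be checked in antennae. We will test 2 ng of RNA by no-RT qPCR, with no-template controls, for a DNA-amplifiable reference gene and a honeybee multicopy repeat, since the gene alone misses traces. Weak repeat-only signal will be accepted. Gene amplification will trigger heat-labile double-strand-specific DNase treatment and retesting.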